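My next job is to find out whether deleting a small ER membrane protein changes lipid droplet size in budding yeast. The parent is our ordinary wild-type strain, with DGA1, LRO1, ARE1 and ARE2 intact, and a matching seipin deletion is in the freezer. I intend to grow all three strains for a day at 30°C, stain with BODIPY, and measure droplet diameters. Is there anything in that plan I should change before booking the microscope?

I would worry about the temperature if these cells stored only steryl esters. Such cells can have sparse, small droplets at 30°C, with only a mild defect even when seipin is gone, and growing them at 37°C brings the defect out. But my parent has all four acyltransferases and makes triacylglycerol too. In wild-type yeast, 30°C is adequate for scoring seipin defects, and warming doesn't strengthen them. I'll keep the plan, confirm that the seipin deletion looks clearly abnormal, and compare the full diameter distributions from the 30°C cultures.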